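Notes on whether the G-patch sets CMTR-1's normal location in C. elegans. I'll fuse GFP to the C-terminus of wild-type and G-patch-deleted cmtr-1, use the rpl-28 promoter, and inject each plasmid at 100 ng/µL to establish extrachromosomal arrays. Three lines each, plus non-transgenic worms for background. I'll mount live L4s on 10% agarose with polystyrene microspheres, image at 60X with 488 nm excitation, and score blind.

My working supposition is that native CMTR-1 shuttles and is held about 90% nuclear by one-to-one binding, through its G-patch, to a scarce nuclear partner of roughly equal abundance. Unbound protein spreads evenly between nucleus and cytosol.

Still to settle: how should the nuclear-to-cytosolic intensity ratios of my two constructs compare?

Your model makes the partner a limited resource, so the first thing to compare is its supply against the amount of fusion protein. Injection at 100 ng/µL typically gives arrays with tens to hundreds of copies, and rpl-28 is a strong ribosomal protein promoter. My rough estimate is 30 to 100 times native CMTR-1, possibly more, competing for about one native equivalent of partner. Only 1 to 3% of the wild-type fusion could then be bound, and the rest would spread evenly, just like the deletion.

If the nucleus occupies roughly a tenth of the cell, 90% nuclear retention means a native intensity ratio near 80. At that overexpression, it falls to about 1.1 to 1.3, against 1 for the deletion. Preserving most of the contrast would require near-native expression. Aggregation is also possible, but saturation happens even if every molecule folds properly.

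I therefore expect both constructs to look diffuse, with similar ratios near 1 and any small wild-type enrichment hard to separate from mosaic variation. That would falsely suggest that the G-patch is irrelevant. Tag the endogenous locus with and without the deletion, or use single-copy insertions under the cmtr-1 promoter in a null background. Your model then predicts a strongly nuclear wild type and an evenly spread deletion.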